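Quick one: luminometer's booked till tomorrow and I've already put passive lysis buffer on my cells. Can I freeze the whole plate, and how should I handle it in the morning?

Yes, you can freeze the whole plate. Both firefly and Renilla luciferase tolerate a single freeze in passive lysis buffer well, and it often improves lysis. Let the plate finish its 15 minutes of rocking at room temperature, seal it with adhesive film or wrap the lidded plate in Parafilm, and freeze it flat. Overnight at -20°C is fine, but use -80°C if the delay could stretch to weeks.

In the morning, allow about 30 minutes for it to thaw and reach room temperature, then rock it for 5 to 10 minutes to mix. Avoid warming it in the incubator, since firefly luciferase is heat sensitive. Check that the middle wells have thawed, and spin the plate briefly before unsealing if you can, so droplets don't cross between wells.

Bring the assay reagents to room temperature at the same time, because temperature affects light output. Transfer your usual volume, typically 10 to 20 µL, into a white plate, avoiding bubbles and debris, or read directly if the cells were already in a white assay plate. If it's a dual assay, make up the Stop & Glo fresh.

Compare samples with the controls on that same plate, as raw counts may differ a little from fresh lysates.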